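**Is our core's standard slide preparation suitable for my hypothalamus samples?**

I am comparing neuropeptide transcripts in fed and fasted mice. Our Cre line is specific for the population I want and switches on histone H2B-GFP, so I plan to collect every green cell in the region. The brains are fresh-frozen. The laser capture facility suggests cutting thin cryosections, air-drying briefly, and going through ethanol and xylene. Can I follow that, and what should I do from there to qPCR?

Yes, follow the facility's routine.

Air-drying unfixed sections causes trouble when the reporter is soluble, since it seems to escape once freezing and thawing have damaged the membranes. People who need dendrites then use multipass transmembrane fusions such as ChR2-YFP, which withstand drying and solvents. Those who need just somata can first test their tdTomato or EGFP by embedding fresh and keeping slides frozen right up to a fast dehydration.

Your GFP is attached to a histone, which holds it in chromatin, and your driver alone identifies the cells. A green nucleus is all you need, so proceed normally.

1. Section at 10–12 µm under RNase-free conditions, and let each slide dry for five minutes.
2. When the instrument is ready, give the slide 30 seconds in each of 75%, 95% and 100% ethanol, followed by one minute in xylene.
3. Use the first slide to check the signal and set the exposure and laser spot, as with any new specimen.
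4. Locate green nuclei and take the cell body around each, working briskly to limit bleaching.
5. Get every batch into lysis buffer within about an hour. Combine each animal's lysates on a single column, aiming for 100–300 cells. At around 2–3 pg per cell, you will have less than a nanogram of RNA.
6. Amplify with a low-input kit and run your qPCR, processing fed and fasted samples side by side.
7. Check selectivity against a separate pool of nearby nonfluorescent cells. Roughly tenfold enrichment of reporter mRNA is a reasonable target, and your population's markers should also be enriched. Some carryover is normal because cells overlap within the section.
8. Assess RNA integrity on a much larger capture, because a few hundred cells provide too little for that measurement.

You can book the instrument and use the brains you already have.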